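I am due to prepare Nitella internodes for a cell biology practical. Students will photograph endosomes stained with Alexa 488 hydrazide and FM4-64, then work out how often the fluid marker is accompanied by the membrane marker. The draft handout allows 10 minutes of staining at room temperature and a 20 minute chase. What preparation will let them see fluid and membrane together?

That timing could send the class chasing sorting on weak evidence. In the related alga Chara, it leaves FM4-64 undetectable in over 40% of Alexa-positive endosomes. What brings co-labelling above 90% there is 45 minutes on ice with both dyes, followed by roughly 40 minutes of chase at room temperature.

I can't promise those figures for Nitella, so I'll count the double-labelled share during my rehearsal. I'm rewriting the handout around the cold load, using 2 mM Alexa and 10 µM FM4-64, and starting the incubation before the students arrive.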